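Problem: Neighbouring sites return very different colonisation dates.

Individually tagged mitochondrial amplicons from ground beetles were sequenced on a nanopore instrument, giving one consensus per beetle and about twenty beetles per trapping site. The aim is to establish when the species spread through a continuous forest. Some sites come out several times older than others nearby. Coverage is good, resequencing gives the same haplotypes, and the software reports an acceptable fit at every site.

Likely cause: The mismatch distributions may contain two nonzero peaks. Arlequin's spatial expansion model accommodates only one, tends to choose the dominant one, and can pass regardless. Sites with the same past can therefore return very different τ values on any sequencing platform.

Diagnosis: The first two checks matter most.

1. Superimpose the fitted curve on the observed one for each variable site with ten or more beetles. Record which peak is matched and which is missed.
2. Combine sites that no major barrier divides, including differentiated ones, to reveal peaks lost locally by chance. Confirm that these peaks also appear inside sites, since combining structured populations can create them.
3. Retain τ and its bootstrap interval if a single nonzero peak appears consistently and fits. If two recur or the estimates split into two sets, continue without averaging.

Remedy: Test both histories before assigning dates.

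4. Model single and double expansions in a spatial coalescent simulator such as SPLATCHE, modified if necessary. Launch the second by moving about 50 founders from a filled grid to an empty one. Try 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, then adapt these to the beetle. Use your real sample sizes and times implied by the peaks.
5. Plot the data against the mean and 95% envelope from 1,000 replicates per history. Individual replicates should reproduce the disagreement between sites. Do not discard a double expansion because Tajima's D and Fu's Fs are nonsignificant.
6. Convert each supported peak with years = mode × g/(2μL), where g is years per generation, μ is mutations per site per generation, and L is aligned length. Quote the spread over sites and credible rates.

Caution: Evidence for this remedy is limited and rests on visual matches to tuned simulations. Peaks caused by old subdivision or secondary contact would date lineage divergence instead. Look for contact zones on a haplotype map and check nuclear loci.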